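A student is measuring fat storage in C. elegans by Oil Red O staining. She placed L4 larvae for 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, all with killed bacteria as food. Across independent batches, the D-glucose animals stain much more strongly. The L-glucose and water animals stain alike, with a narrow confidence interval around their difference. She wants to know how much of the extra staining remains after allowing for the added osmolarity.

Begin with what contributes to each group's mean. Let B be baseline staining, O the effect of added osmolarity, G any nonosmotic effect common to both forms of glucose, and M the effect peculiar to D-glucose. If these add, the means for water, L-glucose and D-glucose are:

W = B

L = B + O + G

D = B + O + G + M

The student wants the nonosmotic effect, G + M. The customary subtraction gives D − L = M, so it misses her target by G.

That gap matters when L-glucose moves the readout. Although it is not metabolized, L-glucose has the reactivity of ordinary glucose and can reproduce some responses to it. Since L − W = O + G, three groups cannot show which term caused such a shift. Equimolar sorbitol, with an expected mean of B + O, is then needed to separate them.

Here, however, L-glucose matches water, and the narrow interval shows that O + G is close to zero. Short of two opposing effects happening to cancel, which nothing here suggests, both terms are negligible. These animals received the full osmotic load and gained no staining. There is no shared response to divide up, and the customary subtraction is sound.

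She can therefore finish with the data she has:

1. Average the staining within each plate, then within each condition for each batch.
2. Calculate D − L for each of the n independent batches.
3. Report the mean difference with its interval, mean ± t × s/√n, where s is the standard deviation of the differences and t is the critical value for n − 1 degrees of freedom.
4. Report L − W in the same way, so readers can see how small any effect of the control must be.

She can conclude that osmolarity does not explain the extra staining. The response probably requires metabolism or stereospecific recognition of D-glucose, although this design does not distinguish between them.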